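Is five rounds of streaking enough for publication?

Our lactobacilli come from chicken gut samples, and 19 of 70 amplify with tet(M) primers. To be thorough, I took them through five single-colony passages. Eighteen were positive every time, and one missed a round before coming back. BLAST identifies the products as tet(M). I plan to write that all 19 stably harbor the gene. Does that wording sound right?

**Accepted answer:** So far you have shown that tet(M) is detectable in the preparations. Template far below one copy per cell can stay detectable for five passages, even vanishing and returning, and BLAST gives the same match wherever it came from. More streaking will not settle this.

To say "harbor", you need about one or more copies per genome. Run replicate qPCRs on early cultures for tet(M) and a single-copy chromosomal gene, with carrier, noncarrier and extraction blank controls. Convert Cq to copies using quantified standards, then divide tet(M) by the reference.

- A ratio around 1 or higher supports carriage.
- A ratio around 0.001 or lower belongs in the paper as a trace signal.
- Anything between calls for testing separate colonies for mixture or gene loss.

To say "stably", show that the carrier-level ratio holds across your passages.

Support for the exact thresholds is thin, so check some isolates from each group by whole-genome sequencing. Look for the gene with sensible flanks and at least chromosome-like coverage, and search unassembled reads in case a plasmid was missed.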